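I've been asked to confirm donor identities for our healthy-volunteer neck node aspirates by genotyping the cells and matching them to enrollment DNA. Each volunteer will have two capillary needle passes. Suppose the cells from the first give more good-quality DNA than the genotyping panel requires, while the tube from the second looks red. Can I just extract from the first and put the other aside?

I would hesitate if this were a soluble protein job. For healthy level Va nodes on Olink, the second pass's first flush gives the fuller profile and the better agreement among donors, and blood picked up by the needle doesn't suffice to explain that. In that setting I would hold on to a red tube and read it against the person's own blood.

But my readout is an inherited genotype, and the first-pass cells supply all the DNA it needs. Both needles sample the same person. Recovering more protein in the fluid cannot change which alleles that person carries. I don't even need to separate node cells from the donor's blood cells, since either would identify the same individual. A finger-prick needle control would therefore answer nothing I've been asked.

The routine workflow is right. I'll set the red tube aside, genotype the first-pass DNA with the usual extraction blank and assay controls, and match the calls to the enrollment sample.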